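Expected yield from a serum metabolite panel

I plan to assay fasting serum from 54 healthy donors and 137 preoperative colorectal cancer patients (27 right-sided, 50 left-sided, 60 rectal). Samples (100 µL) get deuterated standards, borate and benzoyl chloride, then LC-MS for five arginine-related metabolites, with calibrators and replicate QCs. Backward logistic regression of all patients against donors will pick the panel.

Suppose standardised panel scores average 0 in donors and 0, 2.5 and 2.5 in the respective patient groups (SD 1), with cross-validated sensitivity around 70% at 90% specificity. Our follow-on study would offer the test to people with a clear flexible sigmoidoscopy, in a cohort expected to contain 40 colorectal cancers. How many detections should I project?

Multiplying 40 by 70% gives 28, but that assumes the follow-on cancers have the same site distribution as your original patients. At 90% specificity, the cutoff lies about 1.28 SD above the donor mean. Left-sided and rectal cancers, averaging 2.5, exceed it about 89% of the time. Right-sided cancers score just like donors, so only 10% exceed it. The pooled sensitivity looks respectable because 110 of your 137 patients have distal tumours.

Flexible sigmoidoscopy examines the rectum and much of the left colon, so a clear result removes most of the cancers your panel can detect. Those remaining will be mainly right-sided. Each distal cancer among the 40 that the scope missed or did not reach would add roughly 0.8 to the expected count.

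Project about 4 detections, or a few more if some distal cancers slip through. That is essentially the false-positive rate, so you need a panel that detects right-sided disease before running this study.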